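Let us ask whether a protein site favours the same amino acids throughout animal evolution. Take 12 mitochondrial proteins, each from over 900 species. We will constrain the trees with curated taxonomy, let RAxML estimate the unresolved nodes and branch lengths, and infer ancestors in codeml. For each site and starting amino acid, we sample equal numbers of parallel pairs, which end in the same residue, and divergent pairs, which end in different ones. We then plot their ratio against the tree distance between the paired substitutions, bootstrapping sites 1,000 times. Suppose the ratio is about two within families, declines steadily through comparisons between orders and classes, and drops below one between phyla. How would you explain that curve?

Your ratio measures whether nearby lineages replace a residue in the same way more often than distant ones do. If each site's replacement probabilities were constant, matching by site and starting residue would give a flat line near one, however constrained or fast the site. Equal sampling also means that an excess nearby forces a deficit elsewhere, so the fall below one is part of the same signal.

Errors in the tree or ancestors could split one substitution into two apparently parallel events. That could inflate the within-family value, but it acts mainly across neighbouring branches and is unlikely to sustain a decline through orders and classes.

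Mutation is the more serious rival, because mitochondrial base composition, codon use and genetic codes vary among clades. Code changes affect a few residues and mostly separate deep groups, so they fit the steady decline poorly. Composition acts more widely, but doubling the ratio takes a lot. In a rough two-product example, clades would need to favour opposite products by about four to one. Some replacements may reach that, although it is unlikely to be typical across sites.

The likeliest explanation is that site preferences change gradually during animal evolution, as interacting residues or functional demands change. Close relatives tolerate similar replacements, while distant ones increasingly favour different ones. Mutation probably contributes some of the slope, which you can estimate by excluding serine and code-affected residues and comparing lineages of similar composition. The curve alone does not distinguish epistasis from environmental change.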